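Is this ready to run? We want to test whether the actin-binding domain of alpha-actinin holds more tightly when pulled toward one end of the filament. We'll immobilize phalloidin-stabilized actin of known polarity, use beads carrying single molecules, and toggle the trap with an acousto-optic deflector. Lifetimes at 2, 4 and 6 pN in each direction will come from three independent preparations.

I would add one experiment first. Your design takes the bond from no load to full load almost at once, then treats it as though it had simply been sitting at that force. But an interface loaded faster than it can adjust might fail by a different route. Two pulls of equal size can then give different lifetimes for reasons tied to their onset.

In your setup the deflector makes that transition. The evidence for trouble is narrow: one microtubule-binding fragment of dynein looks directional under trap jumps and symmetric under slow ramps, with the loading spike as a proposed explanation. Your domain may or may not behave similarly. If it does, all three preparations could agree on a preference that it lacks under gradual strain.

Check with ramps before attributing any asymmetry to alpha-actinin. Fix the trap and move the stage back and forth, starting near 5–6 pN/s. Use only attachments that form at zero force, and obtain the real loading rate from the last 200 ms of each. At each force, multiply that rate by the probability density of rupture and divide by the fraction still bound. Overlay the resulting release rates on jump rates from the same preparation, one direction at a time. Agreement clears your plan to run. If they disagree, report the protocol dependence and vary the jump's rise time to investigate.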